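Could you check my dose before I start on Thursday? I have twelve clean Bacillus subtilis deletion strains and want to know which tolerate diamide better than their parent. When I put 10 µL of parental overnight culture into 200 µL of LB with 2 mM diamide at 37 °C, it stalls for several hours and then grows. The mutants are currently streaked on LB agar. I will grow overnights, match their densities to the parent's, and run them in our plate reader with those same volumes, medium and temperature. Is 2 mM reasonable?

Diamide is used up as it reacts with thiols, so the effect of a dose depends on how many cells share the supply. This is probably why a concentration that only stalls a broth culture can prevent scattered cells from forming colonies on agar, where the useful dose may be about ten times lower.

Your strains will meet diamide only in liquid, at the density and volume in which the parent already recovers. The agar merely holds your stocks. Go ahead with 2 mM.

Prepare fresh diamide, inoculate as you describe, and include medium blanks and at least three parental wells on each plate. Follow OD600 for 30 hours and record when each well reaches 0.5. Shortlist strains that get there more than one parental standard deviation ahead of the parental mean. Rank them by mutant time divided by parental time, with the smallest ratio first.

Confirm the shortlist with independent overnights at several doses, because the order can shift with concentration. Your conclusion will apply to diamide, and other oxidants would need their own tests.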